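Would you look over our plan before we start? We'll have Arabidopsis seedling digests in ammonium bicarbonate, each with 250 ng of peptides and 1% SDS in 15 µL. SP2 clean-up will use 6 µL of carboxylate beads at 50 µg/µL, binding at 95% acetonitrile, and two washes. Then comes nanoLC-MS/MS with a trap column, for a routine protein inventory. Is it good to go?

Most people would query so many beads for so little peptide, but your 300 µg works unchanged from 10 ng to 10 µg.

More interesting is the additive upstream of a sensitive detector, since anything that outlasts a clean-up can make real components seem absent. That requires enough residue to matter beside the sample. With just 10 ng of peptides, 1% SDS broadens peaks and cuts identifications by about three quarters, probably through carryover. At that input I would substitute 0.01–0.1% mixed-length polyethylene glycol, which can outweigh the clean-up losses altogether.

You have 250 ng, however, where SP2 adequately clears even 5% SDS, and the detergent helps to limit losses. You are fivefold below that concentration, so run it as written. Bind with 399 µL of acetonitrile, wash twice with 500 µL, and elute twice with 54 µL of 2% acetonitrile before centrifuging, concentrating and acidifying.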